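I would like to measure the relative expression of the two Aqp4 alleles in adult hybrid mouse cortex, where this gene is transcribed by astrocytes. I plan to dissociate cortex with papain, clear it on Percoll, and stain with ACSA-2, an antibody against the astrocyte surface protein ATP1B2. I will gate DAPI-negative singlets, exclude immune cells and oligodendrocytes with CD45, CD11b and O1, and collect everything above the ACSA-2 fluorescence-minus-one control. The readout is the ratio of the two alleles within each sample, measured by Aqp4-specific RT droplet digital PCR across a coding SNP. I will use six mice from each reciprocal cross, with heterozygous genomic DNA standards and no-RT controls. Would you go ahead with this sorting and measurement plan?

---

The quantity sought is a ratio between two alleles sharing the same cells. Poor yield or impurity therefore matters only if it favours one allele or introduces Aqp4 RNA with a different ratio.

Papain could trim the surface epitope and weaken staining. As a matter of practical knowledge about this antibody, ACSA-2 is commonly used after papain digestion, and any lost cells would remove both alleles together. Strain differences in ATP1B2 might seem another route to selection, but each F1 astrocyte carries both parental versions. From known mouse gene positions, Atp1b2 and Aqp4 also lie on different chromosomes, so there is no evident reason for brightness to track which Aqp4 allele is active. Collecting everything above the fluorescence-minus-one control further avoids selecting only a bright subset.

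That permissive gate could admit some neurons, endothelial cells or debris. Such contamination would compromise a whole-transcriptome comparison, but cells with little or no Aqp4 contribute almost nothing to a gene-specific assay. Attached astrocyte fragments would supply transcripts from the intended cell type and the same animal. Ependymal cells are known to express Aqp4, but they line the ventricles and should be scarce in dissected cortex.

Dissociation also shears off processes and induces stress responses, either of which could alter total Aqp4 RNA. To distort the ratio, however, the effect would have to be allele-specific, through differential transport or decay, for example. This remains a small risk, with nothing in the stated facts pointing towards it.

At the measurement stage, unequal probe performance or genomic carryover could misrepresent the balance. Heterozygous DNA supplies a known one-to-one standard, endpoint droplet counting tolerates modest efficiency differences, and no-RT controls expose DNA contamination. Reciprocal crosses distinguish strain effects from parent-of-origin effects, while six mice per direction provide reasonable biological replication.

None of these routes gives a credible reason to expect a misleading allelic ratio. The sorting and measurement plan can go ahead unchanged, with high confidence.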